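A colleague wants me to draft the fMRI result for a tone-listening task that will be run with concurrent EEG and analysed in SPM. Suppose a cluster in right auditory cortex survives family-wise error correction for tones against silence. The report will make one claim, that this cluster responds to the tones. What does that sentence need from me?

I need to confirm that the cluster passes the planned corrected test for the right contrast, then give its peak coordinates and statistic. In EEG-fMRI, SPM can discard unusually dark cortex, leaving it looking inactive. That would call for checking masks and mean images, and possibly rescaling, if we were claiming absence, extent or lateralisation. We claim none of those. A detected cluster was necessarily tested, and untested cortex elsewhere does not undermine its response. I will use the standard analysis and write that this cluster responds to the tones.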